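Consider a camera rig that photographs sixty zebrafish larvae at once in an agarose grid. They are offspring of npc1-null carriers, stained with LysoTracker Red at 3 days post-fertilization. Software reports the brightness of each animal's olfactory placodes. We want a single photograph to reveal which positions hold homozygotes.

Brightness equals initial uptake multiplied by the fraction retained. The mutant-to-sibling contrast is therefore the uptake ratio multiplied by the retention ratio. Uptake differs only slightly, and both retained fractions start at one, so an immediate photograph separates the genotypes poorly. Siblings then lose dye faster, which raises the retention ratio.

It follows that you should rinse the larvae, leave them about two hours in dye-free water and photograph once wild-type controls have faded. Select positions where the placodes remain bright. Because this interval is only lightly tested, verify some calls by genotyping.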